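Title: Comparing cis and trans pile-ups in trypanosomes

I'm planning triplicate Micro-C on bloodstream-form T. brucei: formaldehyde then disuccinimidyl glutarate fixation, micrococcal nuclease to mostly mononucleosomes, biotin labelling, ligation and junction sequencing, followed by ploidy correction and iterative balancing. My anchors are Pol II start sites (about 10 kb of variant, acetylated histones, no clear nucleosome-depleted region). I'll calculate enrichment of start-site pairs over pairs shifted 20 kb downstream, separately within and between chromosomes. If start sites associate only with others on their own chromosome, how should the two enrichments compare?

Your start sites differ from the shifted controls in their chromatin, and nuclease may release or overdigest variant, acetylated nucleosomes more readily. A twofold recovery advantage at each end could give fourfold raw enrichment, even between chromosomes. However, that advantage applies to a locus with all its partners, which is the bias iterative balancing removes. Your anchors are also broad and nucleosome-covered, so there is no narrow gap hiding within a bin. A substantial false signal would require a pair-specific effect beyond recovery, which is unlikely here.

The other difference is genomic separation. Shifting oppositely oriented sites downstream changes their spacing by 40 kb, which matters for close pairs but little for those hundreds of kilobases apart. Normalising cis contacts to the expected value at each distance handles this, and trans pairs are unaffected. The lower overall frequency of trans contacts cancels because you compare trans with trans.

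If association is confined to each chromosome, you should see cis enrichment above one, with a central pile-up peak, and trans enrichment near one, with an essentially flat pile-up. Balancing could push trans slightly below one if the cis contacts take a sizeable share of start-site reads. A clear trans peak would argue against your cis-only model.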